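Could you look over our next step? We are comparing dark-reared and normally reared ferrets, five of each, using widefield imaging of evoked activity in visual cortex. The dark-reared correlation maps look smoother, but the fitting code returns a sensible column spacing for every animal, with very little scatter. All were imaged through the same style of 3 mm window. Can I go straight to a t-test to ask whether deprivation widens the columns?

First fit a featureless map inside each ferret's analysis region, and check whether the real estimate differs from it. Wavelet code can assign a wavelength to the boundary of a smooth map, so your matching windows could explain the low scatter.

Give every included pixel the same correlation, then use your existing seeds, search range and averaging. If the code removes the mean, use a gradual, nonperiodic decay with noise matched to your data. Run a paired test of real against featureless estimates separately in each rearing group. Show both estimates and the confidence interval of their difference, which may be wide with five animals.

Also confirm that patches repeat and that correlation rebounds with distance. Crop clearly modular maps with the dark-reared outlines to see whether those outlines preserve a known spacing.

Your t-test speaks to column spacing only if both groups are patchy and differ from their controls. If the dark-reared group fails, say that its evoked maps gave no established spacing, without concluding that deprivation abolished columns.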